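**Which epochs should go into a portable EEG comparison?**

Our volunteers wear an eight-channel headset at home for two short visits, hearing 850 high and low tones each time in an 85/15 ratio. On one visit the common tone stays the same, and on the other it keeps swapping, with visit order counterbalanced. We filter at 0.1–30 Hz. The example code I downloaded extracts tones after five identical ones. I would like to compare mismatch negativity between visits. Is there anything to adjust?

**Best answer**

Yes, change the five to two. For both visits, deviants become pitch changes following at least two identical tones, and standards become the third tone of every run.

The expected deviant count is N(pᵏq + qᵏp), where k is the minimum run. With N = 850, p = 0.85 and q = 0.15, you go from about 57 per visit to 108. Check your actual sequences, and allow for rejected epochs.

Fifty-odd trials sounds respectable because it is usually enough to see an MMN. However, you are subtracting one MMN from another, so the target is smaller and the error roughly doubles. Your filter also lets drift through. You could easily get an obvious MMN alongside a false negative for the visit effect. The extra trials reduce measurement error by nearly 30% without the distortion that heavy filtering can cause.

Declare two as your main rule in advance, and check the result with run lengths matched across visits. The evidence comes from a single laboratory paradigm, so also compare effect sizes and confidence intervals with five.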